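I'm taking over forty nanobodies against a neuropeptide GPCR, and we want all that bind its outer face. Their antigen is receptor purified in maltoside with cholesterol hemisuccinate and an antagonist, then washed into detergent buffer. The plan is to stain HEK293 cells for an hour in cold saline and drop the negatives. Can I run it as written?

One ingredient appears in the target's history but not in the test. If binding leans on a third component, for contacts or for shape, a test of the pair alone will underrate it. I remember that membrane-anchored proteins can lose real partners in yeast binding assays once their anchors are trimmed, perhaps because the anchors position them.

Here the component is the antagonist, so I could throw away good clones. Even after thorough washout, selection can yield nanobodies that recognise cells only with drug bound, possibly because they contact the drug too.

So I'll widen the first screen to vehicle, the purification antagonist, an agonist and two unlike antagonists. I won't substitute an analogue, since one changed group can abolish binding. I'll preincubate at 10 µM and keep ligand saturating, normally 5 µM, in the stain, washes and cytometer tubes. Any clone reaching fivefold over its ligand-matched, receptor-negative control in any condition stays in.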